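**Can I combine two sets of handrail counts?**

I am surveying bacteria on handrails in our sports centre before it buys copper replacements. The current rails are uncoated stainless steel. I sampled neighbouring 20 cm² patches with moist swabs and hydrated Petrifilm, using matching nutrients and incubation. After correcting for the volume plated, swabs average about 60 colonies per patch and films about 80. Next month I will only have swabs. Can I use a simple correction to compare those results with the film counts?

**Best answer:** Yes, an ordinary recovery correction is reasonable for these rails.

The case to worry about is sampling copper itself. There, contact plating can produce 100–1,000 times more colonies than swabbing, probably because copper-injured cells recover on gel but do not survive being rubbed off and shaken into liquid. Your rails are stainless steel, so that injury is absent. A modest shortfall is what you would expect from incomplete pickup and cells staying in the tip.

Proceed as usual:

1. Check that unused swabs, diluent and films give clean blanks, so that you know the colonies came from the rails.
2. Put everything in the same units. For swabs, multiply the colonies by any dilution factor and by total liquid volume divided by volume plated, then divide by 20 cm². For films, divide the colonies by 20 cm².
3. For each pair of patches, calculate log10(film count) − log10(swab count). Average these differences to get G, and calculate its confidence interval. Record any zeros as below detection, and sample larger areas if they are common.
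4. Use 10^G as the conversion factor. Your averages suggest about 1.3, although the paired calculation may differ a little.
5. Look at the differences across lightly and heavily contaminated rails. If they show no trend, one factor will do.
6. Next month, keep the swab type, technique, medium, incubation and time since cleaning the same. Multiply the swab counts by your factor and label them as estimated film equivalents, retaining the raw values.

Neighbouring patches on a handrail can differ a good deal, so carry the uncertainty through and avoid reading much into small changes. There is no reason to apply a hundredfold adjustment or investigate cell injury for this survey. If the copper rails are installed later, they will need their own paired calibration.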